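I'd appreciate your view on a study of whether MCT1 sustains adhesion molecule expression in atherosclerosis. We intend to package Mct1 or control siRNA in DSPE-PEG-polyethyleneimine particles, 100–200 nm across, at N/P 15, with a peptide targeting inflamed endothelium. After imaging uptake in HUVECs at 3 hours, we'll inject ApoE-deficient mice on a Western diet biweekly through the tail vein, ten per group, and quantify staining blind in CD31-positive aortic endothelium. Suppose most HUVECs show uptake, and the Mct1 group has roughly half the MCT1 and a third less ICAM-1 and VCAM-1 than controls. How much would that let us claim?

If the conclusion eventually proved wrong despite clean controls, the fault would probably lie in something the control particles do not share or the staining cannot distinguish.

Carrier toxicity is one candidate, since polyethyleneimine at N/P 15 can damage membranes, and leaky HUVECs could exaggerate uptake. However, PEG moderates that toxicity, and both mouse groups receive the same carrier. To create a one-third difference, injury would have to be substantially unequal between formulations differing only in RNA sequence. That is unlikely, and a continuous CD31-positive lining would argue further against it.

The sequence itself is a better candidate. An Mct1 siRNA could silence unintended transcripts or stimulate innate RNA sensors differently from the control. Immune stimulation would usually raise adhesion molecules, which is the wrong direction. Off-target silencing cannot be excluded with one sequence, but it would have to hit this particular pathway appreciably, making it less likely than an effect of the measured MCT1 loss.

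The remaining blind step is where the particles act. Uptake in HUVECs at three hours does not establish selectivity in mice, and some material will reach the liver and macrophages. Silencing there could calm the endothelium indirectly. Halved MCT1 in the aortic endothelium itself nevertheless makes a local effect the simplest explanation.

The result would therefore support the claim that this treatment lowers endothelial MCT1 in vivo, and that MCT1 probably helps sustain ICAM-1 and VCAM-1 expression in Western-diet ApoE-deficient mice. The stated sizes describe staining, which need not scale exactly with protein. The result would not establish an exclusively endothelial action, a lactate-dependent mechanism or reduced plaque. The most useful addition would be a second, independent siRNA, or rescue with resistant Mct1, in stimulated endothelial cells.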